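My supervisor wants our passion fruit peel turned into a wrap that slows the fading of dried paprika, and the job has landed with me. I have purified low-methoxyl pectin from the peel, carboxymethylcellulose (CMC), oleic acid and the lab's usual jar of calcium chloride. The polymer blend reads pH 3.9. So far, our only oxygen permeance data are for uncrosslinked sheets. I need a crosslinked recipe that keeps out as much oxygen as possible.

Before I reach for that jar, I should consider what it does to the pH. Chloride would take this blend down to about 3.5, which is also pectin's pKa. From 1/(1 + 10^(pKa − pH)), just half of the pectin's carboxyls would carry the charge that calcium needs. CMC, with a pKa near 4.4, would fare worse.

The same amount of calcium as acetate should give about pH 4.4, and as propionate about 4.8, because both anions are weak bases. Such films tend to be tighter to oxygen, presumably because more sites can crosslink. I'll order propionate, since mold inhibition is welcome around a spice.

1. Having no established dose, I'll use 1.9 mmol of calcium, or 354 mg of anhydrous propionate, for 3.0 g of pectin and 0.9 g of CMC. Going higher invites cracks.
2. I'll take up the pectin in 50 mL of water at 80 °C and mix in the oleic acid. The CMC goes into 25 mL at 70 °C, and I'll blend them at 75 °C.
3. I'll feed in the salt, dissolved in 25 mL of water, a little at a time with strong stirring. It then gets 30 minutes of stirring at 75 °C.
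4. At room temperature, I want to see pH 4.4–5.0. Anything around 3.5 tells me that many sites remain protonated.
5. The liquid could be twice as viscous as a chloride mix, so I'll have a 1.2 mm blade gap ready. Drying takes 18 hours at 40 °C.
6. I'll make matching controls with 211 mg of anhydrous chloride, test replicates at the spice store's humidity, and multiply permeance by thickness before comparing.

Other groups' findings are inconsistent, so I won't promise an improvement until those controls are measured. I must also tell my supervisor that neither version will do much to keep the paprika dry.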